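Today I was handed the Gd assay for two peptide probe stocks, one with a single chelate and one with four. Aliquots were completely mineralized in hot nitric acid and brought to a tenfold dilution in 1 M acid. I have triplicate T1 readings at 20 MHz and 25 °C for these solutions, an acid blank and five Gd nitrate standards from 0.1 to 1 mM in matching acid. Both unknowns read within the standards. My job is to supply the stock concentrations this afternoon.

The mineralization is the detail that settles how I treat these readings. It destroys the peptide and releases the metal, so both unknowns contain the same dissolved Gd ion as the standards.

With intact conjugates in buffer, I would hesitate to use one slope. Peptides can self-associate as concentration increases, slowing the attached chelate and raising its relaxivity. I would then want a separate r1 at each concentration over about two decades. Here no peptide remains to associate, and the original number of chelates has no bearing on how the released ions tumble. An ordinary linear calibration is appropriate, and I already have the data for it.

1. I will convert every T1 to seconds and take its reciprocal to obtain the rate, R1.
2. I will fit the standards to R1 = a + b × c, with c in mM Gd. As with any calibration, I will inspect the residuals and confirm that a agrees with the acid blank.
3. For each digest, I will calculate c = (R1 − a)/b. Both lie inside the calibrated range and match the standards in acid strength and temperature, so this is simple interpolation.
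4. I will multiply by ten to recover the Gd concentration of each stock.
5. For molecular concentrations, I will leave the single-chelate figure as it is and divide the other by four, stating that this assumes fully loaded chelates and no free Gd in the stocks.
6. I will combine the replicate scatter, calibration error and dilution error into an uncertainty for each result.

I will label b as the relaxivity of Gd in this acid, so that nobody takes it for a property of either probe. The concentrations can go out this afternoon without further measurements.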